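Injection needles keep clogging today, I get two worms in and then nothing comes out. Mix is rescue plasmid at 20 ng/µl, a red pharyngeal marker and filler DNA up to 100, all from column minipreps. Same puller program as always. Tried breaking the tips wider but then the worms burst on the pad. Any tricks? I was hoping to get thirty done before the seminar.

It's most likely particles in the mix, often silica fines from the columns. Spin at full speed for 10 to 15 minutes, move the top half to a clean tube, and load a fresh needle from that.

- If it clogs before touching a worm, remake the mix with filtered water and spun stocks, and try fresh capillaries.
- If it clogs only after injections, suspect tissue or agarose. Keep slight back pressure and give a clearing pulse in the oil after each worm.
- Go back to fine tips, since wide ones tear and flood the worms. If bursting continues, lower the pressure.

Pull half a dozen needles during the spin and load two spares. If time runs short, fifteen good injections will usually give you several lines.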